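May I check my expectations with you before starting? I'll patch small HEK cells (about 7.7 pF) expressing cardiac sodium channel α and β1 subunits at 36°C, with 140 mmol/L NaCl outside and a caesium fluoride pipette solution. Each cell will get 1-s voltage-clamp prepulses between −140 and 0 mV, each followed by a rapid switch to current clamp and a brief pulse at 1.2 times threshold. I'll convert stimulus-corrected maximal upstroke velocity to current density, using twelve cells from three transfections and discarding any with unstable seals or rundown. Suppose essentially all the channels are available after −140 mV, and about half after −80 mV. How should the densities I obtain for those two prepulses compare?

Half the channels should give about half the density, since stimulus-corrected dV/dt in V/s equals inward current in pA/pF. Now, voltage runs free during the upstroke, so could that spoil the proportionality? With fewer channels the rise is slower, giving more time for both activation and inactivation, and the peak occurs at a somewhat different driving force. But those effects partly offset, activation is very fast at 36°C, and a small caesium-filled HEK cell is uniformly polarized with little competing current. I'd expect some curvature, probably nudging the ratio upward, but modest beside a twofold change. So the density after −80 mV should be roughly half that after −140 mV, perhaps a little more.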